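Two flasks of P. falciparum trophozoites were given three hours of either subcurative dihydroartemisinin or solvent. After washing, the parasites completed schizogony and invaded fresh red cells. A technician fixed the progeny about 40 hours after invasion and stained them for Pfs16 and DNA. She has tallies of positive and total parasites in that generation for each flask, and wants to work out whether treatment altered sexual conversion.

The calculation depends on whether a positive cell can stand for a young gametocyte. That link is doubtful when rings receive dihydroartemisinin and are stained within the same cycle, because Pfs16 may then appear without further sexual development. Here, reinvasion separates exposure from scoring. The counted cells are the next generation, for which Pfs16 remains a reasonable readout, so she can use her tallies directly.

Suppose each new parasite is sexual with probability c. By the time of fixation, sexual progeny express Pfs16, while asexual progeny have not yet ruptured and multiplied again. Each parasite therefore enters the total once, however many nuclei it contains. Among N parasites, the expected number of positives is cN. With K positives observed, it follows that:

Percentage conversion = 100 × K / N.

She should calculate this for each flask, then divide the treated percentage by the solvent percentage. A ratio above one points to increased conversion, and independent repeats will show how certain that is. She can report the result as conversion in the cycle after trophozoite exposure.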